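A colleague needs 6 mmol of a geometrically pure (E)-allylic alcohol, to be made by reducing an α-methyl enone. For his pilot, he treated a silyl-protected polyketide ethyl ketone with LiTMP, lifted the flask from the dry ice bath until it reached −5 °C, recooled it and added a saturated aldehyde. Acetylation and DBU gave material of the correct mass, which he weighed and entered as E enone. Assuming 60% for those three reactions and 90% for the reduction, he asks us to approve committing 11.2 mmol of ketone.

The E/Z ratio of an enone made this way can depend on how warm the enolate became, two reactions before the alkene appears. Above −30 °C, a complex ethyl ketone can give about 3:1 E/Z. Recooling and excess DBU cannot be assumed to repair that, and neither weight nor molecular mass distinguishes the isomers. Carbonyl reduction will carry any Z alkene into the alcohol.

The ketone required is the target divided by the product of enone yield, E fraction and reduction yield. He has implicitly set the E fraction to one. At 0.75, his charge supplies only about 4.5 mmol, and he would need 6/(0.60 × 0.75 × 0.90), or about 15 mmol, before separation losses. Approval should wait for a colder pilot.

1. Examine any retained crude enone by NMR. Integrate the β-vinyl signals, expecting E downfield near δ 6.6, and verify it by an NOE from the α-methyl to the γ-protons.
2. Dissolve fresh ketone in THF at about 0.05 M, add 2 equivalents of LiTMP dropwise at −78 °C and wait 30 minutes.
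3. Let the internal temperature rise only to −50 °C, for 20 minutes. This is the change that matters most.
4. Cool to −78 °C, add 1.5 equivalents of aldehyde and allow 2 hours. Quench with aqueous bicarbonate, chromatograph and combine the adducts.
5. Apply 4 equivalents of acetic anhydride and 5 of DMAP in THF for 30 minutes at 0 °C, then quench with pH 7 buffer and purify.
6. Eliminate overnight at room temperature with 35 equivalents of DBU in THF. Quench with pH 7 buffer, measure the crude ratio and purify.
7. Recalculate the charge from the measured yield and E fraction.

Excellent E selectivity and roughly 60–65% yield would make his budget about right, with little margin. These expectations come from few substrates, so his own pilot should settle the amount.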